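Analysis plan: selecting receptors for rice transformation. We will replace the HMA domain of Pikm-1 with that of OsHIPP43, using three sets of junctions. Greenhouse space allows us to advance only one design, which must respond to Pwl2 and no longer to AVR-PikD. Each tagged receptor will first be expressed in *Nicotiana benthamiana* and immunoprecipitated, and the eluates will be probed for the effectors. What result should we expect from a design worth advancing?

We expect a successful design to pull down both effectors. The Pikm-1/OsHIPP43 chimera retains AVR-PikD in co-IP, although this effector neither activates it nor detectably binds the purified replacement domain. AVR-PikD even associates with Pikm-1 that has no integrated domain. Requiring loss of its band could therefore eliminate every useful candidate.

The first experiment will include a deletion construct, with the CC domain fused directly to the NB-LRR domains. Both effectors will be tested at matched inputs against this construct, the wild type, each chimera and an unrelated bait with the same tag. If the unrelated bait is clean, similar AVR-PikD bands with chimera and deletion will mean that the remaining receptor suffices for association.

Selection will rest on cell death, read alongside binding to the purified domain. The helper will be Pikp-2, since the chimera is autoactive with Pikm-2. Every design will have a no-effector control, and AVR-PikD must activate wild-type Pikm-1.

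We will advance a design activated by Pwl2 alone, whatever its AVR-PikD band, and test disease resistance in the resulting rice lines.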